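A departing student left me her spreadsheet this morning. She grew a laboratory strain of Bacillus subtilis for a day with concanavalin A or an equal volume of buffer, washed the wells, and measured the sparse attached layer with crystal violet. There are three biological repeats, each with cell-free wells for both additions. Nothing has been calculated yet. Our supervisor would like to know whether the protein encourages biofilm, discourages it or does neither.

I should blank both cultures against cell-free medium with buffer, and show the cell-free protein wells as an interference control. Using those wells as the treated blank is tempting, but protein can hold more stain when bacteria are absent. With so sparse a layer, overcorrecting could wipe out the whole signal and look like strong inhibition.

So my sheet needs a plot of the four raw means and two new columns per repeat. D is the protein culture minus the buffer culture, and that is what I'll test. The interference, I, is the same difference for the cell-free wells. Should protein alone read clearly above protein with bacteria, the matched subtraction is ruled out. The reverse would not validate it.

Provided the untreated layer stands clear of the blank, I can bracket the effect between D − I and D, assuming partial to full loss or full persistence of that background and allowing for sampling error. I'll call a flat D no detectable change in staining. Before claiming that a rise smaller than the interference means more biofilm, I'll count attached cells.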